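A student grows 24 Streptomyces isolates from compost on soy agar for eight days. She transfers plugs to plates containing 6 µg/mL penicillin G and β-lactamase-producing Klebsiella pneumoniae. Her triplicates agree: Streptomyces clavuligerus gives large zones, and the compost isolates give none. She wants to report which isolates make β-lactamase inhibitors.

**1. Do her control and triplicates establish that none do?**

No. They show reliable detection of a strong producer. Weak activity can be missed every time, probably because partly inhibited enzyme still copes with so little penicillin.

**2. What should she do before reporting?**

She should compare plugs at 0, 6 and 60 µg/mL, confirming full lawn growth at 60, which is a starting point with limited support.

**3. Which pattern would reveal an overlooked candidate?**

A zone appearing only at 60 would. A zone at 0 would instead indicate an antibiotic.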